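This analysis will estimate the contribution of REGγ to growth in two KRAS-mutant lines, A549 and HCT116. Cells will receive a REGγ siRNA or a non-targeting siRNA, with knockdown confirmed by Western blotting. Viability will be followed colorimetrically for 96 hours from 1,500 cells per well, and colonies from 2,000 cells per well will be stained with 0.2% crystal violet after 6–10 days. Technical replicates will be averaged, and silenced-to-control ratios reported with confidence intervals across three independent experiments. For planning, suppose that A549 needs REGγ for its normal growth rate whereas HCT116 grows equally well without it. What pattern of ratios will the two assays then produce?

The first things to touch your cells are the siRNA and its delivery reagent. Transfection can stress cells, especially ones then plated sparsely, but the non-targeting control receives the same treatment, so that cost largely cancels. Sequence-specific off-target effects do not cancel, and the Western cannot exclude them. To change your pattern, though, they would have to slow HCT116 appreciably despite its indifference to REGγ. That is possible with any single sequence, but nothing here makes it the likely outcome. A second siRNA would strengthen the eventual attribution in A549.

The detection reagents have their own quirks. Assuming a tetrazolium assay, colour reflects metabolism as well as cell number, and crowded wells can compress differences. Starting from 1,500 cells should keep most of the time course usable, although HCT116 may approach confluence at the end. Crystal violet is applied after growth has finished and does not depend on reducing activity, so it provides a separate check. Washing could distort that check only if silencing substantially weakened attachment, which you have no particular reason to expect.

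Time in culture also dilutes the siRNA, so REGγ may recover during the 6–10 days of colony growth. However, several days of slower division leave a deficit that persists after normal growth resumes. Recovery should soften the effect without erasing it.

You should therefore see A549 ratios below 1 in both assays, with the viability ratio starting near 1 and falling towards 96 hours, and with smaller and probably fewer countable colonies. HCT116 ratios should stay near 1 in both assays despite confirmed knockdown, with intervals that generally include 1. The two A549 ratios need not match numerically, and both may somewhat understate the effect of complete, sustained loss of REGγ.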